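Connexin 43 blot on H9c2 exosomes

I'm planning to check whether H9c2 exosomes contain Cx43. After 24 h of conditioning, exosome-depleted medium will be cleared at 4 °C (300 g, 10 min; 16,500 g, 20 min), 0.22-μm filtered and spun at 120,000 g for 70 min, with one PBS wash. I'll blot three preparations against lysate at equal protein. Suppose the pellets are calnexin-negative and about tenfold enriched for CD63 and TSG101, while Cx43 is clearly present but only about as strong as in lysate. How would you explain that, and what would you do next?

I'll begin with what equal protein loading compares. It tells me how much Cx43 there is per microgram of pellet relative to a microgram of cell. CD63 and TSG101 are concentrated during exosome formation, so their enrichment is expected. Cx43 is plentiful in the cell's junctions, plasma membrane and trafficking compartments, and it can enter vesicles without being preferentially sorted into them.

Could the band just be cell debris? To give a lysate-strength signal, unselected debris would have to supply much of the pellet's protein. That would bring calnexin with it and is hard to reconcile with tenfold marker enrichment, especially after clearing, filtration and washing.

A more selective contaminant is harder to dismiss. Small plasma membrane vesicles or junctional fragments could pass the filter, pellet at 120,000 g and lack calnexin. They could contribute some of the band, so I would be more confident about Cx43 being in the small extracellular vesicle fraction than about its endosomal origin. Residual serum vesicles seem a less likely source in depleted medium, and processing unconditioned medium would check that.

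My likeliest explanation is that H9c2 vesicles do contain Cx43, but incorporate it without the strong enrichment seen for CD63 and TSG101. It may be sparse across many vesicles or confined to a subset, and equal band strength is no sign of a failed preparation. Next I would float the pellet on an iodixanol gradient and check that Cx43 tracks with both markers, then capture intact vesicles with anti-CD63, alongside an isotype control, and blot for Cx43. Recovery in both would place it on CD63-positive vesicles, whereas flotation without capture would point to a different vesicle population.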